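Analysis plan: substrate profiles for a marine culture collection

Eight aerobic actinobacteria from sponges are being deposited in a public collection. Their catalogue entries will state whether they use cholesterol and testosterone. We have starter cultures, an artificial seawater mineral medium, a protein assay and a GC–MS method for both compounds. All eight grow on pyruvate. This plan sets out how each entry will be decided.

Whether a capable bacterium grows on a steroid can depend on the carrier, and the right carrier varies with both organism and compound. Solubility rankings and success on a second steroid are unreliable guides, so one uniform medium could put false negatives in the catalogue.

Every isolate will therefore receive each steroid at 0.5 mM in three formulations: carrier-free, with 0.5–1.5% methyl-β-cyclodextrin, and with 0.05–0.5% tyloxapol. These ranges are only customary starting points, so we will confirm tolerance on pyruvate in seawater medium.

Within each formulation, growth is the protein gained over an inoculated flask lacking steroid. Removal is 1 − C/U, where C and U are the steroid amounts extracted from the entire culture and its uninoculated counterpart.

An entry will read "sole carbon source" when growth and removal reproducibly coincide in at least one formulation. Pairs failing all three will repeat them with pyruvate added. Complete removal without demonstrated growth on the steroid, and conversion to accumulating products, will be listed separately. Remaining entries will read "not detected", and every entry will specify the media tried.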